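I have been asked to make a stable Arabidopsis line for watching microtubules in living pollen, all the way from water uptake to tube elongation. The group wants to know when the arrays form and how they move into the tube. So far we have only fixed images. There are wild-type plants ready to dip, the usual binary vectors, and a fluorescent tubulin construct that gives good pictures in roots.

My instinct is to move our tubulin fusion behind a pollen promoter, but that would probably cost months and give me featureless grains. Even a pollen isoform, natively expressed in its own mutant, tends to stay diffuse there. EB1 would not rescue the project either.

I'll put mCherry on the N-terminus of the MAP4 microtubule-binding domain and drive it with LAT52, which should cover both stages. Before ordering, I must settle which domain to use, as the pollen reporter's stated Arabidopsis origin conflicts with the usual mammalian one.

Among transformants, I want middling brightness and filaments in grains as well as tubes. Once homozygous, the line should germinate, elongate and set seed normally. That alone won't satisfy me, since tubes barely need microtubules to grow. With thin evidence and uneven results elsewhere, I need my own comparison against wild-type anti-β-tubulin staining at both stages, and overbundled lines get dropped. I'll also look for filament loss after about 15 minutes in 1.5 μM oryzalin.

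Then I can start recording dry grains in a humid dish and add germination medium containing 0.5% agarose.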